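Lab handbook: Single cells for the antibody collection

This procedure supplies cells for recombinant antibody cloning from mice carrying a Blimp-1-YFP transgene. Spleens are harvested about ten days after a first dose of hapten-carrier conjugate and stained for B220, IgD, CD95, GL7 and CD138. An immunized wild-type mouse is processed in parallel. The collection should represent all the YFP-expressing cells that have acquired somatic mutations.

1. Select B220-positive, IgD-low, CD95-positive events at every GL7 level. The usual GL7-positive gate misses mutated cells, apparently because GL7 falls during plasma cell differentiation.
2. Display GL7 against YFP. Define the YFP threshold with wild-type germinal center cells, then split the positives into dim and bright. CD138 helps locate the split because it appears mainly on bright cells.
3. Sort three fractions directly for PCR: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright. Expect all three to be mutated.
4. Reject GL7-negative dim cells. They are mostly germline, which is why simply ignoring GL7 also fails.
5. Reject conventional B220-intermediate, CD138-positive plasma cells, which are largely unmutated this early. Use index data to refine this border, and never exclude on CD138 alone, since late germinal center cells carry it.
6. Sequence a few cells from both accepted and rejected fractions, keeping fractions where most cells exceed the error measured in follicular B cells. The supporting evidence is thin and involves a different reporter and antigen, so these gates need confirming.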